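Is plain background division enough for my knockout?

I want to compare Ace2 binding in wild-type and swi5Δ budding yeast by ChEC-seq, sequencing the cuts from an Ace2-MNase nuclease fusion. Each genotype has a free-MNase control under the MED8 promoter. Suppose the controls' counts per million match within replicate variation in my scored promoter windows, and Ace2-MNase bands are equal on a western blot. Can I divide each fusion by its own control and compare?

Yes. That division misleads when a mutation moves the control independently of the fusion. In budding yeast lacking Med16, for example, MED8-promoter free MNase gives more signal, which can make binding look weaker than it is. A change in the amount of fusion protein would also muddy a comparison.

On your description, both quantities are steady, and you have looked at the control in the very windows you will score. Divide depth-scaled Ace2-MNase signal by the matching control in each window, take log2, and compare the genotypes as planned.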